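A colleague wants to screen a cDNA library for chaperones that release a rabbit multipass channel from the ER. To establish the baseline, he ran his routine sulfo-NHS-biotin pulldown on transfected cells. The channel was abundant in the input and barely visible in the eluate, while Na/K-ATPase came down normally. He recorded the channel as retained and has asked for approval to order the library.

Hold the order, because the channel may already be at the surface. Inaccessible extracellular lysines could produce this same blot. Check the exact construct's predicted structure for exposed lysines, and test whether a known surface-localized version labels well above an ER-retained one.

Failing that, image it with a plasma membrane marker by confocal, alongside those controls. Calculate the fraction of above-threshold marker intensity in pixels where the channel also exceeds threshold. Overlap cannot prove insertion, so confirm by plasma membrane fractionation, checking ER contamination. Screen only if both indicate poor delivery.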